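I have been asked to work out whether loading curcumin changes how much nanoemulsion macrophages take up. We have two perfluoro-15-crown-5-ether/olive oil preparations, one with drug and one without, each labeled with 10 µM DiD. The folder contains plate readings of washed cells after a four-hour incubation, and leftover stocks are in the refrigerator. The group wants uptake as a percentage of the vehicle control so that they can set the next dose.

I should compare the brightness of the two stocks before converting any cell signal into uptake. Curcumin lowers DiD fluorescence in these droplets, so equal uptake could look like reduced uptake and prompt a needless dose increase. Its absorption near 425 nm is far from DiD's bands, but that excludes only direct absorption and resonance energy transfer. Both molecules occupy a thin oil layer at perhaps ten times their nominal concentrations.

First, I will confirm that oil, cosolvent and processing match, since extra oil itself brightens DiD. I will also make a matched pair with DiR, which curcumin leaves essentially unchanged. That ranking rests on little evidence and the mechanism is unknown, so I need independent batches.

Next, I will resuspend everything and read triplicates, neat and in twofold water dilutions to 1:16, at fixed gain. The settings are 644/665 nm for DiD and 750/780 nm for DiR. At each dilution I will calculate R = (loaded − blank)/(drug-free − blank). Straight curves will not reassure me, because water leaves the droplets largely intact.

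If DiR gives R of 1 within batch variation, I will repeat the uptake assay with it. Otherwise, each formulation needs its own calibration. Dividing the existing background-subtracted cell signal ratio by DiD's R gives only a provisional answer, since brightness may differ inside cells.

Separately, I will hold aliquots at 37 °C for 72 hours and calculate percent loss as 100 × (1 − warmed/refrigerated) from same-day readings, because either dye can fade. I will check settling by comparing top-layer droplet size and fluorine NMR signal before and after resuspension. If the new dose changes the composition, I will repeat the paired comparison.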